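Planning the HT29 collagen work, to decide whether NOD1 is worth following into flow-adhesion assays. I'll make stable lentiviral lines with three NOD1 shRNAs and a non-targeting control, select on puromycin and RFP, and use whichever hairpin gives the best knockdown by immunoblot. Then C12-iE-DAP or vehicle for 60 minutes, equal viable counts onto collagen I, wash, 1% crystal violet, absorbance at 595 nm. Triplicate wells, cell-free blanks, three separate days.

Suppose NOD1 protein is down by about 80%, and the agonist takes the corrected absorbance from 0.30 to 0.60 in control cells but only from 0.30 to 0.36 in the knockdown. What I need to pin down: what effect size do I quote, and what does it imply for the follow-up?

I start with what crystal violet measures, which is the cellular material left after washing. The blanks remove staining of the collagen and plastic, the viable inputs are equal, and an hour of agonist is too short for growth to double the signal. Spreading might alter dye uptake a little, but a doubling most plausibly means more cells retained. Absorbances of 0.30 to 0.60 should also be comfortably readable, so I doubt a ceiling is compressing the knockdown response.

Could the hairpin be acting through something other than NOD1? Choosing the strongest knockdown doesn't establish specificity, and the non-targeting line controls for the vector and selection but not for that hairpin's own off-targets. Still, a generally sick or poorly adhesive line should have a lower baseline, and both lines start at 0.30. An off-target effect would have to spare basal adhesion while removing most of the response to a NOD1-selective agonist, in cells already missing 80% of its receptor. That is possible, but much less likely than the direct explanation. If NOD1 were irrelevant, I would expect both lines to rise to about 0.60.

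For the effect size, I want the difference between the two responses. Controls gain 0.30 and knockdown cells gain 0.06, so the difference is 0.24 absorbance units, and 0.24 divided by 0.30 is 80%. Comparing only the stimulated wells gives 40%, but that includes basal adhesion.

I would quote an 80% reduction in the agonist-induced increase in adhesion signal, with stimulation falling from 2.0-fold to 1.2-fold and an interval calculated across the three days. The match to 80% protein loss does not establish proportionality. This justifies taking NOD1 into flow assays, where I would include a second effective hairpin to confirm specificity and test whether the effect on static collagen holds under shear.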